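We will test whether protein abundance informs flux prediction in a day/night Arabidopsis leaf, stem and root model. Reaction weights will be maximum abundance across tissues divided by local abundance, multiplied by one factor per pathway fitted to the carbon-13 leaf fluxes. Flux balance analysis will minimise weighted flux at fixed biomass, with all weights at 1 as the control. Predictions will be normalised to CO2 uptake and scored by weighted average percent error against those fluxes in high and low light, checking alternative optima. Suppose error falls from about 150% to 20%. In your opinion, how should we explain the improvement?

Suppose you credit protein abundance, and someone then gets the same 20% with the proteomics scrambled. Your control and your check of alternative optima would both have looked fine. What they cannot see is that the pathway factors were fitted to the same carbon-13 fluxes used for scoring. The weighted model has been tuned towards the answer, while the all-ones control has had no such opportunity.

Arbitrary unequal weights might help by luck, though they would seldom give so large a gain. Fitted weights are much more powerful. Flux minimisation chooses between routes by their relative cost, and one adjustable factor per pathway controls those choices directly. Central carbon fluxes are tightly coupled, and a weighted error can be dominated by a few of them, so correcting a handful of route choices could plausibly deliver the whole fall from 150% to 20%. Using both light conditions offers little protection if both entered the fit.

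I would describe the improvement as the in-sample fit of a model with calibrated pathway weights. The fitting could explain much or all of it, and the contribution of protein abundance is unknown. To isolate that contribution, run abundance weights with every pathway factor fixed at 1, then fitted factors with every abundance ratio set to 1, and finally shuffled abundances with the factors refitted each time. Score the fitted versions on withheld data, for example by fitting in high light and predicting low light. Credit the proteomics only to the extent that real abundances beat those matched controls.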